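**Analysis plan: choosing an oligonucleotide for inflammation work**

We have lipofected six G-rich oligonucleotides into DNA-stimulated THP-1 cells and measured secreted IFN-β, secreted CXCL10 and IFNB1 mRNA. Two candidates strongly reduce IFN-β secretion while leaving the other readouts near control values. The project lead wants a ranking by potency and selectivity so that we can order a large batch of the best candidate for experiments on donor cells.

Measure translation and viability before ranking any candidate as selective. CXCL10 can escape a global shutdown that silences interferon, so the apparent winners may be the most damaging. Compare each candidate with an equal-mass control whose terminal guanines are replaced by thymines. At about eight hours, run sucrose gradients and look for polysome loss. Quantify both transcripts across fractions by RT-qPCR, normalizing to an equal foreign RNA spike. IFNB1 shifting lighter while CXCL10 shifts heavier indicates escape. Exclude candidates that suppress global translation or viability, then rank the remainder by potency.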